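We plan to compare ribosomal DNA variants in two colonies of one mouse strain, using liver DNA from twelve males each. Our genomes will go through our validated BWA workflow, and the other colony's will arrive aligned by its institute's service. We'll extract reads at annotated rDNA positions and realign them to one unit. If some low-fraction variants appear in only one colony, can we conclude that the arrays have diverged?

Best answer: Each colony has its own procedure for deciding which reads qualify. Differences introduced at qualification carry through any shared analysis, since rejected material never returns and accepted impostors remain.

Your genome alignments make that decision, with rDNA-like fragments elsewhere in the genome competing for reads. One pipeline might include a fragment's reads and so create a colony-specific variant, falsely suggesting divergence. This kind of misassignment affects the human KIV-2 repeat, although for mouse rDNA I can only suspect it.

Realigning to one unit doesn't wipe out the first mapping, so you couldn't draw that conclusion yet. Get the other colony's complete raw reads and remap them to the whole genome with your validated aligner, version, options and reference. Then repeat the extraction. Real divergence should persist, whereas differences made by the pipelines should vanish.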